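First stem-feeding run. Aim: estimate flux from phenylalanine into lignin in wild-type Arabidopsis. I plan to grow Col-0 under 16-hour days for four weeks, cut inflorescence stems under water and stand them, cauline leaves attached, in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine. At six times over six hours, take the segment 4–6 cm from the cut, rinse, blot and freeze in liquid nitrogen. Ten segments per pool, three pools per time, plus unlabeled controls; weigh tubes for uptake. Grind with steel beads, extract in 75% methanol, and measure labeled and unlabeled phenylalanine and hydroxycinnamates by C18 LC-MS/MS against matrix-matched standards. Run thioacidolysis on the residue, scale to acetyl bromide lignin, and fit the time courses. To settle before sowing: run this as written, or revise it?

I want to compare how much label enters a stem with how quickly the stem can consume it. A cutting with cauline leaves might draw roughly 20 to 100 microlitres an hour, which at 0.3 mM supplies 6 to 30 nanomoles of phenylalanine. A two-centimetre segment might contain roughly a micromole of lignin units, deposited over several days to a week, implying a demand of around 5 to 10 nanomoles an hour. The four centimetres below the sampled segment could therefore absorb much of the supply, while the leaves draw off more.

That makes sampling position my main concern. Water should reach the segment quickly, but it may arrive depleted of phenylalanine, and local synthesis will dilute what remains. At four weeks the stems may also be short enough that this position falls in young, weakly lignifying tissue. Measuring precursor enrichment corrects for dilution in principle, but cannot rescue a fit when little label reaches the polymer.

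Would existing lignin swamp the signal anyway? Six hours might add a few percent to the total, so ten percent precursor enrichment would label a few tenths of a percent. A six-unit mass shift has little natural background, making that plausibly measurable, though with little room for further loss. Raising the dose is an uncertain remedy, because enlarging the phenylalanine pool can increase the flux being measured. The duration seems reasonable, since small soluble pools should turn over within hours. Thioacidolysis samples only ether-linked units, but scaling to total lignin is acceptable as a stated approximation.

I would revise the run in two ways. I would sample near the base, roughly 0.5 to 2.5 centimetres from the cut, excluding the wounded end. I would also feed a few spare stems first, comparing phenylalanine pool size, enrichment and lignin labelling there and at 4 to 6 centimetres. I am moderately confident that the original position risks too little label, although my rates could be off severalfold.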